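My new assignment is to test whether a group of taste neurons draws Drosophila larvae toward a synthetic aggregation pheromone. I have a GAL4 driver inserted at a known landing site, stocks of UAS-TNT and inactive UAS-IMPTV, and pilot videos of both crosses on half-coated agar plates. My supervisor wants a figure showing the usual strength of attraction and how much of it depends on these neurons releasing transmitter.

Larvae expressing inactive toxin can score below larvae that express none, while still scoring above silenced ones. Indirect toxicity is suspected but unproven. The gap can be a noticeable share of the whole TNT effect, so my pilot cannot establish usual attraction. Above all, I need a non-expressing group.

1. I'll make that baseline by crossing UAS-TNT to the driver's empty landing site line.
2. I'll choose the dose from a dose-response curve in those larvae. Attraction may peak at a low dose, and very high doses can make even neutral compounds attractive.
3. I'll test baseline, IMPTV and TNT larvae together in matched backgrounds, with driver-only larvae to reveal GAL4 effects.
4. I'll calculate (time on pheromone − time on solvent)/total time, treating plates as replicates. The three main means will be B, I and T, respectively.
5. I'll estimate all three differences with Tukey confidence intervals. B − T is the total deficit, B − I is the loss without cleavage, and I − T is the added loss from synaptic block, assuming comparable expression.

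The figure will show B as usual attraction. If B − I is small and tightly bounded, and both exceed T, silencing explains the deficit. A nonsignificant gap alone won't establish that. If B > I > T, I'll describe I as intermediate and say that silencing contributes, though some loss may be nonspecific. If I and T are similarly low, I can't assign the loss to silencing.

Should I see reduced attraction with IMPTV, I'll test UAS-IMPTV without the driver. A deficit there would suggest the insertion, leaky expression or background. I'll also corroborate the neurons' role with a different silencer.

IMPTV may prove harmless here, but that wouldn't carry over to other conditions. Each new driver, stimulus or dose needs its own B − I.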